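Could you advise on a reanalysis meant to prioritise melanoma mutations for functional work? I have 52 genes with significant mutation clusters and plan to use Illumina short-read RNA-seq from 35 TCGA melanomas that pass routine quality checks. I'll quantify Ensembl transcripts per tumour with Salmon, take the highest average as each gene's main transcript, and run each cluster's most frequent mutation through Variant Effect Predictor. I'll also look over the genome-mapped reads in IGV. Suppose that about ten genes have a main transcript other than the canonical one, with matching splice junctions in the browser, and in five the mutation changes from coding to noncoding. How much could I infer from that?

The detail to notice is that Salmon infers isoform abundance from short reads, most of which fit several transcripts. Similar isoforms can trade places in the ranking, and 3′ coverage bias can favour a truncated model. That would undermine your result if the reassignment rested only on how shared reads were divided up.

Here you have more than that. Junction reads in the genome alignment are direct evidence of splicing, independent of Salmon's allocation, and the tumours have passed quality checks. You also don't need every full-length isoform reconstructed correctly, only the local structure around each mutation. Provided the junctions you see are the ones that distinguish the two transcripts, and they dominate across tumours, quantification error is an unlikely explanation. Where the difference is a later transcription start, the same view should show little coverage over the canonical first coding exon.

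You can therefore infer that, for about ten of your 52 genes, the canonical transcript is not the best description of what these melanomas express, and that five recurrent mutations labelled as coding are probably noncoding in the predominant transcript. That is about a tenth of your list, and a sound reason to change how you follow them up. It applies to the mutation you annotated in each cluster, and a minor isoform may still carry the coding change.

I would move those five down the list for experiments that express a mutant protein, and choose assays according to their new positions. Promoter mutations suit reporter assays or editing of the endogenous site, untranslated-region mutations suit translation or RNA stability assays, and intronic ones near junctions suit splicing assays. Report both annotations, along with the main transcript's share of each gene's expression. The reanalysis tells you which mechanism to test, and the functional work will decide whether any of them drives the tumour.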